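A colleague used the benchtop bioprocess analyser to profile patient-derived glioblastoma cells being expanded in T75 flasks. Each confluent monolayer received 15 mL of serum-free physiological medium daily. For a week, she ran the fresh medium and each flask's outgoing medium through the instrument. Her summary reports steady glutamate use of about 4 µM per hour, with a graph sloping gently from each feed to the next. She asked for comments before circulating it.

Resample a flask at feeding and every half hour for three hours, beside a cell-free flask, before circulating this. Your figure is essentially the 100 µM supplied divided by 24. These cultures can remove it all in about 3 hours, making the true graph a short spike followed by 21 hours near zero. Experience differs among labs, which is why your flasks need checking. Confirm that the analyser reads reliably below 100 µM, fit the control-corrected early drop, and multiply by volume over cell protein. The rate could be at least eight times your estimate.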